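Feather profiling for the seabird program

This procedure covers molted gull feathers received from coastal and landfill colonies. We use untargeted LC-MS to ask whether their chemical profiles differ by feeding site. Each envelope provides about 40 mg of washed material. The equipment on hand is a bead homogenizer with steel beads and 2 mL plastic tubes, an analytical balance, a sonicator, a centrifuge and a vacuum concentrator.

1. Vacuum-dry the feathers to constant mass, so that water does not count as sample.
2. Homogenize dry clippings using clean, dry beads and tubes, because liquid hinders pulverization.
3. **Decant the powder alone into a new, tared tube before it meets solvent.** This is the critical step. Beads score even heavy-duty plastic, which then gives up contaminants to methanol. These can suppress feather signals beyond the reach of any blank correction.
4. Abandon the residue, because scraping or washing it across brings contamination along.
5. Weigh what arrived, since recovery varies between samples.
6. Sonicate in 1 mL of methanol for one hour, on ice to limit heating, and centrifuge to remove solids before concentration and analysis.
7. Divide peak intensities by the weight from step 5, as only that material was extracted.
8. Process blanks identically, and reject features under three times the blank level to exclude background.
9. When adopting a tube type, compare milled blanks with and without step 3. The supporting evidence is slight, and its extension to feathers is an inference.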